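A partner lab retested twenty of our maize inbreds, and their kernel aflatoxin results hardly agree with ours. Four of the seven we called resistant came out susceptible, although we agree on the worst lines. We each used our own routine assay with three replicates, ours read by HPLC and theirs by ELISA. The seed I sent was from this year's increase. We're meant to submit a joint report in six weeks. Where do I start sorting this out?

Start by swapping ground samples and protocols this week. I suspect the kernel assays differ, since isolate, wounding, moisture and incubation can reorder good lines while the worst stay bad.

- Compare raw replicates on a log scale against shared checks. Three replicates is thin for aflatoxin, so the four may simply straddle your cutoffs. Ask especially about wounding, which bypasses resistance in the kernel surface. Compare actual incubator temperatures too, because kernel resistance that holds at 31°C can fail at 35°C, where the fungus still makes abundant toxin. How often this happens is uncertain.
- Have both labs measure about ten finely ground, split samples, including the disputed lines, a blank and a reference material. Disagreement here implicates extraction or measurement, so check spike recovery, ELISA dilutions and whether you both report B1 or total aflatoxin.
- If you tested older seed, run both lots side by side. Growing season, kernel damage or a pollination error could change the result, and markers will settle identity.

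Start cultures now, and by week two have both labs test the seven resistant lines and two susceptible ones with the same seed lot, isolate and protocol, using six to eight replicates of intact, viable kernels at 31°C and, if possible, 35°C. Run your routine assays alongside if seed allows. A seven-day incubation leaves time for one repeat.

In the report, call lines resistant only where both labs agree, stating the temperatures tested, and list the rest as assay dependent or unresolved, pending field testing. Flag any that fail only at 35°C as doubtful parents for hot regions.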